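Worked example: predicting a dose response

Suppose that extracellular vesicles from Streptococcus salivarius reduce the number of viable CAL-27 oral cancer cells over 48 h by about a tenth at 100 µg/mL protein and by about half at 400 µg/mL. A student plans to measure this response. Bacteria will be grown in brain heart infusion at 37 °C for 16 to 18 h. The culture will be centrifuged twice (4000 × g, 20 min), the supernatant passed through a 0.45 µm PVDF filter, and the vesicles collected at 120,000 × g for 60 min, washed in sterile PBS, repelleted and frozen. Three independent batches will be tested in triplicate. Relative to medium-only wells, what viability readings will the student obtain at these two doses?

Differential centrifugation separates material by how quickly it sediments. The two slow spins remove nearly all the bacteria, the filter catches stragglers, and 120,000 × g pellets the much smaller vesicles. Washing and repelleting then remove most soluble broth components and fermentation acids. Because the dose is set by protein in the final preparation, vesicles lost along the way reduce the yield without lowering the concentration tested.

One might wonder whether live bacteria could pass a 0.45 µm filter, which is coarser than the usual sterilizing grade. If they grew in the wells, they could acidify the medium, harm the cells and contribute to a metabolic viability signal. However, S. salivarius cells are roughly 0.8 to 1 µm across and usually occur in pairs or chains, so the filter should retain the few left after two spins. An occasional breakthrough would probably show up as a cloudy, yellow culture in one batch, and is unlikely to shift all three alike. There is no good reason to alter the prediction on this account.

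The student should obtain about **90% viability at 100 µg/mL** and about **50% at 400 µg/mL**, relative to medium-only wells at 48 h. Triplicates should be averaged within each batch, giving three independent values per dose. The 10% decrease may be close to ordinary assay scatter, while the halving should be clear.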